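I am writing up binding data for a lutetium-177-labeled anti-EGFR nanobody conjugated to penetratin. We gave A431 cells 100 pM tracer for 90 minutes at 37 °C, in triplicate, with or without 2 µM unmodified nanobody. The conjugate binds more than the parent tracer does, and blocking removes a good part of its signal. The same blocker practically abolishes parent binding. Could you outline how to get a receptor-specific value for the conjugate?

You need one more pair of conditions: EGFR-negative cells with and without blocker. Success against the parent tracer does not establish that the blocker acts only at EGFR once penetratin is attached. It may also reduce nonspecific cell binding, inflating total minus blocked.

1. Plate matched amounts of A431 and, preferably, its EGFR knockout. Give both 100 pM conjugate, with or without 2 µM blocker, for 90 minutes at 37 °C.
2. Do likewise with the parent tracer, which should leave the knockout almost unlabeled.
3. Collect surface activity by cold acid wash, count internalized activity separately, and normalize to added activity.
4. Compute specific binding = A431 drop − knockout drop, where each drop is total minus blocked. Propagate the four errors and divide by the A431 total for the specific fraction.
5. Look for similar blocked values. A higher A431 residual calls for blocker titration on both lines and an approximate estimate.

Support for this correction is limited and it lacks validation, so publish all four values.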